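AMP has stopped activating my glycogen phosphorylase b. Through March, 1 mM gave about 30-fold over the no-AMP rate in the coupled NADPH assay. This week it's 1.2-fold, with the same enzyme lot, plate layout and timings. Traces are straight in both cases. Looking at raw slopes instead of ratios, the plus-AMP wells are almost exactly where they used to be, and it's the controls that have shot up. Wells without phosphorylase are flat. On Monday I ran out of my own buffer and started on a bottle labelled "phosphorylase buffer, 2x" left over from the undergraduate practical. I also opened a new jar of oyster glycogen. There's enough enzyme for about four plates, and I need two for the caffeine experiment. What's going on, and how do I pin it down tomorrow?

Your controls look fully activated already, most likely because the practical's buffer contains AMP. The new glycogen is the second suspect, since oyster glycogen can carry AMP. Conversion to phosphorylase a is unlikely without kinase and MgATP.

Make fresh buffer tomorrow and test both buffers with and without 1 mM AMP, in duplicate. That takes eight wells, or sixteen if you can borrow some proven glycogen to compare.

- If fresh buffer restores activation, retire the teaching bottle.
- If high controls follow the new glycogen, change lots, or clean it by dialysis or anion-exchange resin.
- If they stay high with fresh buffer and proven glycogen, try an untouched enzyme aliquot and fresh coupling mix.

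Dilute the enzyme in fresh buffer to avoid carryover, and confirm roughly 30-fold activation before the caffeine plates, because AMP opposes caffeine inhibition.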